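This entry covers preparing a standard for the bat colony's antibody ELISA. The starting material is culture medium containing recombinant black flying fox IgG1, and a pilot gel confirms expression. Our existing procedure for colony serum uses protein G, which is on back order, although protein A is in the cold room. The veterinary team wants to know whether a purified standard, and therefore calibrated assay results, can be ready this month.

Copying the serum procedure would delay calibration needlessly, because polyclonal IgG's resin preference may not apply to one subclass.

1. Confirm that the standard is black flying fox IgG1, which purifies on both resins. For untested subclasses, first compare CH2–CH3 contact residues with human IgG1.
2. Purify on protein A now, eluting at pH 3.0 and neutralising promptly to limit acid exposure.
3. Check flow-through for heavy chain, since equal yields are unproven. Await protein G only if substantial intact antibody escapes below column capacity.
4. Test your secondary against the standard before calibrating, because anti-bat reagents vary.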